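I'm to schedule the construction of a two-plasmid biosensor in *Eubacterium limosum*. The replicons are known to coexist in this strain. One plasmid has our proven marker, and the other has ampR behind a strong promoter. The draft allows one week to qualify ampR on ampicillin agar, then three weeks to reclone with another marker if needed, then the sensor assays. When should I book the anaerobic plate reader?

Incompatibility would be the usual threat to a two-plasmid timetable, but these replicons get along.

The booking really hangs on week one, where a single kind of assay decides whether a part is kept. Such an assay reports only on its own conditions, so a schedule that branches on it can send me off replacing something that works.

That is the likely outcome here. In *E. limosum*, ampR gives no resistance on ampicillin agar, so the draft would trigger three weeks of cloning. Yet the gene protects against up to about 5 µg/ml ampicillin in broth, and works on carbenicillin plates at around 15–25 µg/ml. Nobody has established why, and those are rough figures from one strain, so I need time to measure ours.

I won't let recloning start until the related drug and broth have both been tried. Week one becomes separate titrations of the two drugs, in both formats, against an unmarked control, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Week two is for fresh transformants beside a no-DNA control, starting at 20–25 µg/ml carbenicillin, and week three for confirming both plasmids and growing cultures. I'll book the reader provisionally for week four.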